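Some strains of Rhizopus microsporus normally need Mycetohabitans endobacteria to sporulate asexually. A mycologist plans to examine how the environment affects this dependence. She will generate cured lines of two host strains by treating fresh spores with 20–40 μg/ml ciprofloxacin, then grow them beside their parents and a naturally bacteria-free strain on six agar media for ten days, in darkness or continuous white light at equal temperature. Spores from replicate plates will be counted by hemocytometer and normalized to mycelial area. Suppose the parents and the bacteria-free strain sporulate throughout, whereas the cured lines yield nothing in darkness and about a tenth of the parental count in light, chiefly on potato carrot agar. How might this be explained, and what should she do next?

Your pattern suggests that the fungus retains its sporulation machinery and that light can partly replace a stimulus normally supplied by the bacteria. Mucoralean fungi have blue-light receptors that regulate development, and a lean medium such as potato carrot agar tends to favour sporulation. Equal temperatures and the parents' sporulation in darkness support that reading.

The main alternative is incomplete curing, with a few surviving bacteria recovering over ten days. Survivors should also restore sporulation in darkness, though, as they do in the parents. They would have to act only in light, in both strains, which is less likely but easy to test.

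You might also wonder whether carried-over ciprofloxacin suppresses survivors in darkness while light destroys it. As a rough estimate, 10 μl at 40 μg/ml spread through 25 ml of agar gives 0.016 μg/ml, over a thousand times below the curing dose, and a drug-free passage removes nearly all of that. It is an improbable explanation provided the test plates contain no antibiotic.

Counting limits matter mainly for the zero. One spore per large hemocytometer square represents 10,000 per ml. If a parent gives roughly ten million per ml, a tenth is about 100 per square and easily measured, whereas a few sporangia on a dark plate could be missed. Inspecting whole plates would settle that, and the light effect would stand either way.

The likeliest explanation is therefore a partial, light- and nutrient-dependent bypass of the need for endobacteria. She should test the light-grown spores and their progeny for Mycetohabitans by PCR and microscopy, confirm host identity and germination, and regrow single-spore lines in light and darkness. They should remain bacteria-free and again sporulate only in light. She can then reintroduce the bacteria to restore dark sporulation, compare blue with red light, and examine photoreceptor and sporulation gene expression.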